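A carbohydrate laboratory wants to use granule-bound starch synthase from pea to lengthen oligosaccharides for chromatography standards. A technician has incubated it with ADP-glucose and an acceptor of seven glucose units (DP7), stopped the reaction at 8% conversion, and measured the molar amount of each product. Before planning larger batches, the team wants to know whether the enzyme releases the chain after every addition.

The amount of twice-extended chain depends on how fast the once-extended chain reacts. Suppose release always occurs, and products react r times faster than the acceptor. As conversion rises from zero to a small value x, the average product is available for half the interval. The fraction extended again is therefore F ≈ rx/2.

At 8% conversion, equal rates predict 4%, but a threefold preference predicts about 12% without any retention. Barley's enzyme has roughly that jump between DP7 and DP8, where it also appears to become processive. DP7 alone thus confuses rate with mechanism. Whether pea shares this boundary needs checking.

Measure relative rates k(n) across lengths at equal, subsaturating concentrations. Each molar concentration c(n) gains from the length below and loses to the length above, giving dc(n)/dt = k(n−1)c(n−1) − k(n)c(n).

Run maltotriose alongside an acceptor past any jump, initially DP8 to DP10. Compare both with this model at matched glucose incorporation before donor depletion, trying several rates for unmeasured lengths. Because rx/2 vanishes at zero conversion, a positive intercept of F against x on the long acceptor supports processivity.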